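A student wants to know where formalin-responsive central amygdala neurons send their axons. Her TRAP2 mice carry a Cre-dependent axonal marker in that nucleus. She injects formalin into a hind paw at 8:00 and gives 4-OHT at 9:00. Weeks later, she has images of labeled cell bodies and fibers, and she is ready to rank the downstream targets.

1. What does the needle, just an hour before 4-OHT, imply?

Puncture and handling also activate this nucleus, so some traced axons may be unrelated to formalin.

2. What should she change?

She should dose new mice around 13:00. Formalin-driven activity outlasts the injection response, although purely acute responders may be lost.

3. How can she check this timing, given the thin evidence?

She should compare formalin and saline at two and five hours against 4-OHT alone, keeping whichever delay leaves saline near baseline and formalin high, even with fewer axons.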